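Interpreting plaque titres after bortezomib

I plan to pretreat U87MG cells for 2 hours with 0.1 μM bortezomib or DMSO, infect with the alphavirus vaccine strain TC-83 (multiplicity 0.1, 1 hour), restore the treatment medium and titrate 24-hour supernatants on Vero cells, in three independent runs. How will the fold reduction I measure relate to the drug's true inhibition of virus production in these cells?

Let's write the measurement as a ratio, with the DMSO titre over the bortezomib titre. Vero plating efficiency and ordinary handling losses apply to both, so they cancel. What we need to find is anything that affects only one side.

The obvious candidate is the drug, which travels with the treated supernatant and could suppress plaques on the Vero cells. We start at no more than 100 nM, though, and dilute before counting. TC-83 grows to high titres, so even a strongly inhibited sample will probably be counted at a thousandfold dilution or more. That leaves at most 0.1 nM during adsorption, with further dilution under the overlay, which is too little to matter. We would only worry if we had to count neat or tenfold-diluted samples, when a control supernatant spiked with drug just before titration would settle it.

Next, leftover inoculum adds a similar amount to both titres, and an added background does not cancel in a ratio. It would shrink the apparent effect if treated yields approached that floor. At a multiplicity of 0.1, with the inoculum removed and 24 hours of amplification, both yields should be well above it unless inhibition is nearly complete.

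Finally, about a day in bortezomib may cost us some U87MG viability. Losing half the producing cells would by itself give roughly a twofold drop, which matters for a small effect but could not explain one of tenfold or more. The titre would still correctly report less virus made, and a parallel viability measurement would tell us how selective that effect was.

So we should expect the measured fold reduction to track the true reduction in infectious virus released by 24 hours, within ordinary plaque assay error. It describes cumulative yield over multiple rounds of infection at this dose, and does not by itself identify the step inhibited.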